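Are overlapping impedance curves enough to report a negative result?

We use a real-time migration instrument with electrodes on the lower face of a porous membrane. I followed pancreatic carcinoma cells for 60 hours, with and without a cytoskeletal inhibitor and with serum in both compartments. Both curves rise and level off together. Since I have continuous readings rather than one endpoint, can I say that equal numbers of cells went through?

Not from those curves alone. Your electrodes sense cells attached to the lower face, so a cell that crosses and lets go disappears from the signal, however often you sample. An inhibitor that weakens attachment could send more cells into the bottom compartment while the traces overlap. Impedance also depends on how cells spread.

You need a count of what lies below. If your chamber is awkward to image, run ordinary inserts alongside it with the same pore size, coating, serum, and timing. Stain and count their undersides. Recover the bottom medium and count its viable cells after pelleting. Then fix the well floors with 70% ethanol, wash twice gently in PBS, and count around eight random fields at 100×, or the entire floor if cells are patchy.

For either surface, total cells = field mean × surface area ÷ field area. Add underside, floor, and floating totals to estimate crossing, and show the components. Do not add cell counts to impedance units. Over 60 hours, you also need controls for proliferation and death.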